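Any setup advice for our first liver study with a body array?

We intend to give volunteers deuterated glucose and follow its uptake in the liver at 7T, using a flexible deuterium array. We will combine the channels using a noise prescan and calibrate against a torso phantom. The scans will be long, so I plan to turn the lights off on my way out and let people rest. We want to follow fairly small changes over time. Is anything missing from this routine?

Yes, turn the lighting off at its main breaker. Room lighting can raise receive noise at the deuterium frequency, about 46 MHz, and switching off the breaker brings that noise down. Flicking the switch by the door probably leaves a remainder, which you don't want under small peaks.

This is known from a head coil in one 7T suite. Treat it as something to look for with your array, and don't count on any particular improvement in your liver curves.

First ask facilities which breaker it is (try the technical room), what else it feeds and whether you may use it. Confirm that you will still have oxygen monitoring, ventilation, the intercom and emergency lights.

On the day, tell your volunteer to expect darkness, close the RF door and throw the breaker, whether or not the lamps are already off. Check that you can still monitor them. Leave it off from the noise prescan through the last time point, then restore it before you bring them out. Do the same for the torso phantom to be on the safe side, because your calibration assumes that its noise covariance resembles the volunteer's.

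If you would prefer the door switch, test it first. With the phantom in the array, your normal equipment running and the RF door shut, collect deuterium noise with no transmission and with constant gain and bandwidth. Cycle three times through lights on, door switch off and breaker off. For each element, compare the standard deviation and spectrum of the noise.

A breaker advantage larger than the repeat scatter means that you should keep using it, although it won't tell you why it works. If interference survives every condition, examine your shielding and other devices. Matching, clean results in both off states let you use the door switch. Until you have those, run the liver scans with the breaker off.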